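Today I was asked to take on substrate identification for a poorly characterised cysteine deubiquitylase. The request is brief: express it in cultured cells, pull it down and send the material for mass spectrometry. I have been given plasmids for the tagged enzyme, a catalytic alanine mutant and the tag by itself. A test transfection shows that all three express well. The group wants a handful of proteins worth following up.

The decision that matters most is what counts as a hit. I could demand more signal with mutant than with wild type, but nobody has shown that this mutant traps anything. If it grips free ubiquitin instead, substrates might never get in, and my rule would reject exactly the proteins I want.

Wild type therefore gets its own search against the tag. The mutant gets one too, since active enzyme can miss fleeting partners. Twofold enrichment at a 5% false discovery rate in either search earns a place. I will record the bait-adjusted log2(mutant/wild type) beside each name, and absence from the mutant will disqualify nothing.

I should not assume blockage either, as the idea rests on blots of one enzyme. A pilot ubiquitin blot will help, provided I keep 8–17 kDa on the gel. Intense small bands unique to the mutant would send me to the reproducible wild-type-only proteins first.

For the final handful, I will do reciprocal pulldowns, then see whether recombinant enzyme removes ubiquitin from each purified, salt-washed candidate.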